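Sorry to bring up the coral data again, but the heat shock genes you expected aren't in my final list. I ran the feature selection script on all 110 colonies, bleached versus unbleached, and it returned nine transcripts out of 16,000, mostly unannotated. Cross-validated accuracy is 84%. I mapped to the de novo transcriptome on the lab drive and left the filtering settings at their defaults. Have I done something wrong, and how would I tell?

Probably not, and it's a sensible thing to check. Many selection methods keep only a small set that predicts well, so heat shock genes can differ between groups and still lose out to correlated transcripts. Their response is also often early and brief, and may have faded by the time colonies look bleached. Unannotated transcripts are common in corals.

The quickest test is to look at the expected genes directly. Find the HSP70, HSP90 and small heat shock transcripts in the annotation, check that they are among your 16,000, and plot their normalised counts by group. Then run DESeq2 or edgeR on the full raw count table, including site or batch in the design.

If they differ clearly, the selector simply passed them over, and you can report them alongside the nine. Repeated pruning sometimes, though not always, drops informative genes without hurting accuracy, so if your script works in rounds, check the earlier lists for them. If they are well measured but flat, that is a result, and sampling time may explain it. If they are missing or very low, look at the unfiltered counts. De novo assemblies often split one gene across several contigs, each of which can fail a default filter. Summing to gene level with tximport or Corset helps with that. If none is annotated, search the assembly with known coral heat shock proteins using tblastn.

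I'd also BLAST your nine against coral and Symbiodiniaceae sequences, because the assembly may contain both. Bleached colonies have lost most of their symbionts, so algal transcripts could predict bleaching without telling you anything about the host. If any are algal, separate the host contigs, renormalise and rerun. Check too that the assembly is from your species and compare mapping rates between groups.

Finally, confirm that the script selects features inside each cross-validation fold, since otherwise 84% is optimistic, and compare that figure with always guessing the larger group. Rerunning on 20 or so resamples will show which of the nine keep returning and deserve follow-up.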